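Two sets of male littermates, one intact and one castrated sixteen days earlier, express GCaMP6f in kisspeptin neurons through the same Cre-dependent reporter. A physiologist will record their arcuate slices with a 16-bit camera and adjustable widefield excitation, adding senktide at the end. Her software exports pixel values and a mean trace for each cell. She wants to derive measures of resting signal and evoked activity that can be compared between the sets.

Begin with the detector. Below its ceiling M, a pixel reads Y = O + gPTb, where O is offset, g is a gain factor, P is delivered power, T is exposure and b is tissue brightness.

Brightness depends on both indicator abundance and calcium binding. A shared promoter therefore does not fix the resting value b0. Castration can raise it severalfold with apparently unchanged protein and no additional baseline events.

If stimulation multiplies brightness by s, faithful recording requires O + gPTb0s < M. The allowable power is thus inversely proportional to b0s. For illustration, an intact cell resting at 20% of the usable range can double safely, whereas a cell five times brighter has no room to rise. Castrated tissue also tends to respond more to senktide. Simply dimming everything, however, may sink intact signals into noise. The procedure follows from these constraints.

1. Above all, establish peak brightness by piloting the strongest stimulus in both sets. The expected difference rests on little evidence, so measure it locally.
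2. To compare b0, make gPT identical. Image all slices at one unsaturated setting, subtract background and use event-free periods, treating cells as nested within slices and mice.
3. If events cannot share a setting, fix g and T and adjust P until baseline histograms coincide. Initially keep the 90th percentile below about 30% of range, roughly 19,700 counts.
4. Matching equalizes Pb0 and hides differences in b0. Record settings, measure P and rearrange the first equation: (Y − O)/(PT) approximates relative brightness.
5. For background-subtracted fluorescence F, (F − F0)/F0 cancels gPT. Resting brightness remains in the denominator, so equal absolute rises appear smaller in brighter cells. Set event thresholds relative to each cell's noise.
6. Confirm unclipped peaks, comparable adjusted baselines and comparable bleaching.

These equations cannot identify why b0 differs. An expression claim needs protein measurements, and a resting calcium claim needs calibrated ratiometric or lifetime imaging.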